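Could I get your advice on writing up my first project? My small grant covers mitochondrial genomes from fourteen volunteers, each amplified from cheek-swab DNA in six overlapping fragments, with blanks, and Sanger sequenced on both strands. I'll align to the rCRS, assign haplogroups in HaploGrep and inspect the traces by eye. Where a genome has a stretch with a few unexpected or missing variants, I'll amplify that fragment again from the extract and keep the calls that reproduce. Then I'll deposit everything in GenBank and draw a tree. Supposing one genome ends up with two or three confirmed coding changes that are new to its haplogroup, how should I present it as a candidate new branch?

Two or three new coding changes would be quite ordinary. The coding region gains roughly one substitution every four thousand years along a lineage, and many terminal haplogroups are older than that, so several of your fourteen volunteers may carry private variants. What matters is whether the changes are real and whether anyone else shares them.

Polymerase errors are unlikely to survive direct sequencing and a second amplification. Reading both strands handles most trace artefacts too. Which parts of the genome, though, does your repeat actually test? It ties one fragment to the volunteer's extract, while the other five, which largely determine the haplogroup, have been amplified only once. If those came from another person, the odd fragment would be the only correct one. It would reproduce perfectly, and its ordinary variants would look new against the wrong background. A single stray fragment is the likelier accident, but a successful repeat leaves this alternative standing.

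Before depositing, I would amplify all six fragments of that genome afresh from the original extract, with no other samples alongside, and sequence them. That costs little for one volunteer. If the majority changes, replace the old sequence and reassign the haplogroup. If everything reproduces and fits one lineage, report the changes as private variants, with their positions and how you verified them. You can say they may mark a new branch, leaving it unnamed until an unrelated carrier appears.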